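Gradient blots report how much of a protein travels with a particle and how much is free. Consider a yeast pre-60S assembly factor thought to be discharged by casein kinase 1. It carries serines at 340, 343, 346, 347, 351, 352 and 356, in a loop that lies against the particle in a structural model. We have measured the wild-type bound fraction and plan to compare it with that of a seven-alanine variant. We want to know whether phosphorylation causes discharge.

The loop touches the particle, so mutating it may alter attachment as well as phosphorylation.

Let free factor load with effective rate constant a, leave through phosphorylation with rate constant p, and leave unaided with rate constant u. At steady state, the bound fraction f satisfies a(1 − f) = (p + u)f, giving

f = a / (a + p + u).

The blot therefore cannot distinguish the two exits. Removing the main kinase targets lowers p and raises f. Removing further serines may raise u, returning f to normal even when p is zero. Retention need not increase with the number of alanines.

To lower p while sparing u, mutate 340/343/346, which have the spacing this kinase favours. In the same round, make its overlapping pairs, the triple plus 347, the seven-site variant and a triple glutamate mimic. Measure f, growth and RNA maturation, and pursue the highest f.

A rise in u is an explanation inferred from one protein. Test it by depleting the kinase: wild type should accumulate on particles while a bypass mutant keeps leaving.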